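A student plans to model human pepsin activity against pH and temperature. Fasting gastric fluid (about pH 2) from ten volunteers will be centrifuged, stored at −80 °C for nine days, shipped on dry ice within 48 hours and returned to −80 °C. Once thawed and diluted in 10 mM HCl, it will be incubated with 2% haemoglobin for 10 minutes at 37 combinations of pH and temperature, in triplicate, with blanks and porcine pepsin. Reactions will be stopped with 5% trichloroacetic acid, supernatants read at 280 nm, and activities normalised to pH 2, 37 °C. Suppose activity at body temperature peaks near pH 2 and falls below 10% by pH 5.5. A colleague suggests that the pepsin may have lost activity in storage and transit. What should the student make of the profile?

Pepsin cuts haemoglobin into peptides that remain soluble in trichloroacetic acid, so blank-corrected absorbance at 280 nm measures digestion. Its two catalytic aspartates work best in acid, where haemoglobin is also unfolded and easy to cleave. The enzyme is stable in acid and is irreversibly inactivated at around neutral pH and above.

These samples remain acidic and frozen, with dry ice holding them at about −78 °C, so self-digestion over roughly eleven days will be negligible. Freezing and thawing might cost some activity, but that would lower every measurement from a sample by the same fraction. If 20% were lost, both the test value and the pH 2, 37 °C reference would be multiplied by 0.8, leaving their ratio unchanged. To distort the curve, storage would have to remove selectively a major enzyme form with a very different pH response, which is implausible under these conditions.

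The student should accept the profile and use it in the model. At body temperature, human pepsin digests haemoglobin best near pH 2 and retains less than a tenth of that activity by pH 5.5.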